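Pace stem-cell-derived heart cells at a few beats per second, I read, and those with the longest electrical beats cannot keep up. Pacing can also hide genetic differences, probably by firing before the starting voltages diverge. Driving them harder is no help, and one has to examine spontaneous beats too.

What I take from this is that a convenience of measurement can suppress the very thing one came to see.

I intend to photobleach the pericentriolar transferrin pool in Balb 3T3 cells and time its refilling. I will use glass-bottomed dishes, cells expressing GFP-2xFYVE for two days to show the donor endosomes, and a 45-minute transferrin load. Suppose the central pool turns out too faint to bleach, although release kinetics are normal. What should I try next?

My convenience is the green marker, which is attached to the very endosomes whose output I am timing. Adding more transferrin would be like pacing harder. If the marker blocks supply, I will only brighten the peripheral endosomes, and might decide that these cells hardly use the central route. Unlike pacing, it cannot simply be switched off, so I need other cells.

The particular fact here is that 2xFYVE sequesters PI3P and can abolish the central Rab11a compartment, much like a Vps34 inhibitor. Transferrin still gets out at the normal rate, and hunting for dimmer cells is no dependable fix. I would first inspect untransfected neighbours in full stacks, then compare GFP alone and the double C215S mutant, staining Rab11a and γ-tubulin. All three controls should retain the cluster. If they do, I will bleach probe-free cells, using transferrin itself to find the target.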